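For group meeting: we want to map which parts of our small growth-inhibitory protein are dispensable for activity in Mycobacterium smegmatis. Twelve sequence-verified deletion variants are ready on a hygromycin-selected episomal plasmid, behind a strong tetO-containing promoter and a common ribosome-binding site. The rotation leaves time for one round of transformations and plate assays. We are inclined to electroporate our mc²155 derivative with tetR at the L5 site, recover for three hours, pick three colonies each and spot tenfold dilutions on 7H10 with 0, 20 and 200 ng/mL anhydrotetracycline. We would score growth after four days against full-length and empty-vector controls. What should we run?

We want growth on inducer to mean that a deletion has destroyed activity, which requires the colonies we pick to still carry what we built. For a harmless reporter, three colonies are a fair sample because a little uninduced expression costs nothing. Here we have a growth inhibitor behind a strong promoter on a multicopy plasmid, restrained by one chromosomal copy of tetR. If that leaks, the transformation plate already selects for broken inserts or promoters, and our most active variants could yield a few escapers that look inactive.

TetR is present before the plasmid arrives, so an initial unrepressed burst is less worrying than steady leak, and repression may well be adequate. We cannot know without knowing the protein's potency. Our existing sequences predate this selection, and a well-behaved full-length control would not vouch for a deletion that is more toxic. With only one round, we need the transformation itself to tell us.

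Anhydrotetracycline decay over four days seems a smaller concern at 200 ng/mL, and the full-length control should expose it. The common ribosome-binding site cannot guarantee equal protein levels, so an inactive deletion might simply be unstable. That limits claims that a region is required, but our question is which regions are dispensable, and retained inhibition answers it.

We could still overlook retained activity if induction makes too little protein. Does adding inducer give the same expression as having no repressor? We have no evidence that it does. Any residual repression could hold a weakened variant below its inhibitory threshold while full-length still works. Removing TetR tests this without new cloning.

We will electroporate equal amounts of all fourteen plasmids into both our TetR strain and parental mc²155 in the same session, comparing colony number and size with empty vector in each host. Normal yields with TetR will vouch for the DNA and argue against serious leak, while poor yields in both hosts will leave a variant unresolved. Electroporation is noisy, so we will look for a drastic deficit without TetR, around a hundredfold, in duplicate transformations. We will also spot the TetR transformants as planned. Inhibition in either test marks the deleted region as dispensable, and only variants negative in both will be called inactive at the expression achieved.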